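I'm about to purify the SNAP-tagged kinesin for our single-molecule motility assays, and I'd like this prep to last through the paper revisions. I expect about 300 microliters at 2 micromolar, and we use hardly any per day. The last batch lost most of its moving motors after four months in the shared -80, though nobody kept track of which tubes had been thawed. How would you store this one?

I'd snap freeze it in single-use aliquots on the day you finish the prep and store them in liquid nitrogen vapor. Kinesin often keeps for a year or more at -80 °C, so repeated thawing or warming is the likeliest reason your last batch died.

- Label and remove free dye before freezing, so the protein only goes through one thaw.
- Use your usual buffer, such as BRB80, keeping any salt the construct needs. Include 1 to 2 mM MgCl2, 0.1 mM ATP and 1 mM DTT, plus 20% sucrose as cryoprotectant. Glycerol at 10 to 20% also works if your assay already tolerates it.
- Keep it at 2 µM, since dilute motors are lost to tube walls. After measuring concentration and labeling, add 0.2 mg/mL BSA or casein.
- Make about 100 aliquots of 3 µL in chilled low-binding tubes, freezing them in liquid nitrogen as you go. Much smaller volumes tend to dry out.
- Split them between two locations in case one fails. If you have no nitrogen storage, use a closed box at the back of a rarely opened -80, with ten tubes in a separate working box so the main stock stays cold.

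Carry each day's tube on dry ice, because 3 µL can thaw while you search a box. Thaw it quickly between your fingers, keep it on ice, dilute into buffer with casein and ATP just before use, and discard the remainder that evening.

Before freezing, record the landing rate, speed and fraction of motors moving at a fixed dilution. Repeat on a thawed aliquot that week and then monthly, which separates freezing damage from storage loss. If motility drops, try fresh ATP, microtubules and oxygen scavenger first. If the motors really are failing, pool a few aliquots, add microtubules and about 5 mM MgATP, and pellet them. Dead motors that stay bound come down, leaving active ones in the supernatant.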